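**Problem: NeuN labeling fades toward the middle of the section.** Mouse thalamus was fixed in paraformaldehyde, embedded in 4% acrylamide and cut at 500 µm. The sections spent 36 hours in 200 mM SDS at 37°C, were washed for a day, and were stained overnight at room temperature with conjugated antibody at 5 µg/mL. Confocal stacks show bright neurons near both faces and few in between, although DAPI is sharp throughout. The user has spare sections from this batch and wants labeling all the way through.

**Remedy: Stain for longer.** Shallow labeling can come from too much time in SDS. For sections prepared this way, labeling tends to be best after one to two days of clearing and already reaches less deeply by three, probably because epitopes are damaged. That is why clearing time is chosen from each antibody's depth profile. These sections had only 36 hours, however, so there is no reason to shorten that step.

The ordinary explanation fits. Sharp DAPI and a bright far face show that light is getting through, and one night is usually too short for an antibody to reach the middle of 500 µm of tissue.

1. Put the washed spare sections in fresh antibody at 5 µg/mL, with both faces exposed.
2. Incubate for three days at room temperature with gentle rocking.
3. Image the full thickness with the same settings as before.

Experience with these timings is mixed across laboratories, so confirm that the central neurons are labeled in one section before staining the rest.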